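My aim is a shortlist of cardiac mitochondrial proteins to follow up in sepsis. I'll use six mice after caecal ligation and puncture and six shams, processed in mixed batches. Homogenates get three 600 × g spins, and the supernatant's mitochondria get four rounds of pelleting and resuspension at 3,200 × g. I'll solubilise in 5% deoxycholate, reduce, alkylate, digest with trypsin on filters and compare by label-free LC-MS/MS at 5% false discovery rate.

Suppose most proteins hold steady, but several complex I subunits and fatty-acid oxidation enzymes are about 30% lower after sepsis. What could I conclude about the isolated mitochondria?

Label-free intensities give each protein's abundance relative to the rest of the preparation, so I should consider whether extra cytosol or sarcoplasmic reticulum in the septic pellets could mimic a loss. Four washes remove nearly all soluble protein, and 3,200 × g is too gentle to pellet most free reticulum vesicles, although some attached membrane will remain. To lower mitochondrial signals by 30% through dilution, additional contaminants would have to make up roughly 30% of the septic sample. They would also lower all mitochondrial proteins together, whereas most hold steady here. Carryover therefore doesn't explain a selective fall in these established mitochondrial proteins, and mixed batches keep processing differences from tracking with treatment.

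Provided the changes pass the 5% false discovery threshold across the six mice per group, I can conclude that mitochondria isolated from septic hearts contain about 30% less of these complex I subunits and fatty-acid oxidation enzymes, relative to their other proteins. They belong on my shortlist, with complex I activity and palmitoylcarnitine-supported respiration as the follow-up measurements.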